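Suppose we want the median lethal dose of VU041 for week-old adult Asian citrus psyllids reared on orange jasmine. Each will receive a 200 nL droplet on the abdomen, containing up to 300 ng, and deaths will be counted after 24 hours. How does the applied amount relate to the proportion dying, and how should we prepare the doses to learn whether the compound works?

Contact mortality depends on how much compound reaches its target, whereas we record only how much was applied. Assume, as a simplification, that a vehicle delivers a constant fraction f of dose D, and that half the insects die when fD reaches an amount A. The measured median lethal dose is then A/f. A small f can push it beyond the highest dose, making a working compound look inactive.

For VU041 in these psyllids, 0.01% Tween-80 is known to raise topical potency more than tenfold. Representing that as a larger f is our assumption, with better spreading and uptake or reduced crystallization as possible causes. Increasing D is no dependable substitute, since much higher doses can still fail without surfactant.

Next, assuming independent background deaths, survival is 1 − T = (1 − C)(1 − M), where T, C and M are treated, control and compound-caused mortality. Thus M = (T − C)/(1 − C), provided controls receive the same vehicle.

We will therefore use ethanol containing 0.01% Tween-80 for controls, the 1.5 mg/mL top solution and four serial threefold dilutions, and fit M against dose using three cohorts of ten adults per dose.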